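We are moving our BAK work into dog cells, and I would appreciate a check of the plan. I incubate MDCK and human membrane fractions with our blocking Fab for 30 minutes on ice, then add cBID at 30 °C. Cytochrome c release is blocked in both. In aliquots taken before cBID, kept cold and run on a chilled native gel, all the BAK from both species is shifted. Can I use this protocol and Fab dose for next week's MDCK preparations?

Yes, keep your protocol. Ice causes trouble when an ortholog binds so slowly that it is still free when the activator arrives, and the remedy then is to pre-incubate at assay temperature. Your chilled gel shows that dog BAK is already fully bound before cBID, so a warm step would add nothing.

Use the same Fab dose and amount of membrane, incubate for 30 minutes on ice, and add cBID at 30 °C with your usual controls. Report that the Fab inhibits dog BAK after pre-incubation on ice.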